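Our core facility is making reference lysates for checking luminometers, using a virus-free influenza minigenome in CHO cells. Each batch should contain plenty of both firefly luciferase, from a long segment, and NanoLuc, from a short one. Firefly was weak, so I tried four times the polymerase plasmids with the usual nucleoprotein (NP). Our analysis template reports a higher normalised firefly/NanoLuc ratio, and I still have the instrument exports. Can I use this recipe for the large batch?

Approving it from the ratio could leave you with dimmer lysate. Without extra NP, added polymerase can depress expression, particularly from the long segment, even as balance improves. Open the exports and compare raw firefly in co-transfected wells with the original recipe. Then trial the original, fourfold NP, fourfold polymerase and fourfold everything, with equal total DNA and each reporter also run separately. Calculate balance as co-transfected firefly/NanoLuc divided by separate firefly/NanoLuc, but scale up only if raw co-transfected firefly rises. Raising both is the likeliest fix, though you must verify that in CHO cells.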